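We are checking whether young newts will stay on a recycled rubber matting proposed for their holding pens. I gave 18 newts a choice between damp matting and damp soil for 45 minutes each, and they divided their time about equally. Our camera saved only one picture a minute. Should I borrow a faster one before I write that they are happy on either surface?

Keep your camera and run it for about 24 hours, adding infrared after dark. A picture every 15 minutes will suffice. Animals can split their time evenly at first yet later rest almost entirely on one side, and faster filming cannot reveal that.

Compare the newts' individual percentages of time on matting with 50%, omitting boundary positions. This advice rests on toads, so plot the cumulative percentage and keep recording if it drifts. For now, write that no avoidance was detected in 45 minutes, which was too short to decide.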